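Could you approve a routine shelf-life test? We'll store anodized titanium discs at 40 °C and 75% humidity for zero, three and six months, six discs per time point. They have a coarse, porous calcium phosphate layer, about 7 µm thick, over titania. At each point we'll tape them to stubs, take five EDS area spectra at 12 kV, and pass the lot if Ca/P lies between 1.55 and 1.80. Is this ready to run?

Your pass mark is an absolute composition, but the reading comes from the outside of something bumpy and stratified. A measurement like that can reflect the shape of the surface, and whatever lies uppermost, as well as the material you care about. Repeating it makes the number steadier without making it truer.

For these coatings the discrepancy runs upward. Calcium-rich deposits and extra absorption of phosphorus X-rays by rough features are plausible reasons, though unconfirmed. A sound apatite layer could therefore fail at about 2, while a calcium-poor one could land inside your limits. The gap differs between coatings, so I wouldn't assume that it stays fixed during storage either.

Amend the protocol first. Face-on Ca/P can be up to about 0.5 above the cross-section value, which is twice the width of your acceptance band. At each time point, collect your spectra and a thin-film diffraction pattern, then section three discs, mount them in conductive resin, and polish with diamond and colloidal silica. Confirm that the outer edge survived. Run at least three line scans at 12 kV, with about three points per micrometer, and average the outermost 2 µm without resin or voids.

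This agrees better with diffraction, although its absolute accuracy is unproven and wet polishing may remove soluble calcium salts. Report both ratios, and judge stability on the sections and diffraction together.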